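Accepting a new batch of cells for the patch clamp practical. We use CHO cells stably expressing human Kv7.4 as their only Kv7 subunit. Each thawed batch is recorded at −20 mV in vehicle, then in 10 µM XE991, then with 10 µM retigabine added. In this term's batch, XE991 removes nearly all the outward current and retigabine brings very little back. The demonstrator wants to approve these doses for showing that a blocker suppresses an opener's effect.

The line expresses Kv7.4 alone, which 10 µM XE991 inhibits by over 80%, so the usual doses are suitable. Trouble arises with channels containing Kv7.5. That dose leaves about half their current, and retigabine can raise the remainder above baseline, mimicking an action on another target. These cells have no such subunit.

1. Keep both drugs at 10 µM, because too little Kv7.4 current survives to support much rescue.
2. Keep XE991 in the retigabine solution, so that washout cannot pass for recovery.
3. Log the currents in vehicle (Iv), blocker (Ix) and both drugs (Ir). Findings with this drug pair differ between laboratories, so check the depth of block, 1 − Ix/Iv, on your own traces.
4. Enter recovery as (Ir − Ix)/(Iv − Ix), which lets you compare batches with different current sizes. One means full rescue, and this line should sit near zero.
5. Approve the batch. Strong block with little recovery supports the ordinary reading that XE991 has shut down the channels retigabine acts on.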